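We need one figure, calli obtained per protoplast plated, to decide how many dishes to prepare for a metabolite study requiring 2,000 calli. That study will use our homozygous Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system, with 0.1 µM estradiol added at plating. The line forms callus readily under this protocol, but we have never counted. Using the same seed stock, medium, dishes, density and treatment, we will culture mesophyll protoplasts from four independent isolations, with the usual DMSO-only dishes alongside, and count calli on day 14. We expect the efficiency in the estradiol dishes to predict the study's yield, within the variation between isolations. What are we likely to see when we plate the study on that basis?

The quantity required is calli per protoplast plated under the study's own conditions. A pilot predicts that figure when the factors governing division are the same in both runs, so the question is whether any of them changes.

Induced YUC1 raises auxin production, which, on top of any auxin in the medium, could help or hinder division. An efficiency borrowed from wild type might therefore mislead. Here, however, the same line receives the same 0.1 µM estradiol at plating, and it is already known to form callus readily. Incomplete induction or loss of estradiol over 14 days would affect both runs and is built into the count. Transgene silencing could differ between generations, but the seed stock is shared.

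Leaky expression might make the DMSO dishes resemble the treated ones. That would matter for a claim about what induction causes, but the yield calculation uses only the estradiol dishes.

Protoplast division also depends strongly on density, and neighbouring colonies can merge, so yield need not scale with cells added to a dish. The study instead scales by adding identical dishes at the same density, which preserves both effects.

What remains is the quality of each preparation, which can vary considerably. Four independent isolations sample exactly this variation. They give only a rough measure of its spread, and a later isolation may fall somewhat outside their range, but that is adequate precision for choosing a number of dishes.

With N protoplasts per dish and efficiency e, the requirement is 2,000/(N × e) dishes, rounded up. Using the mean efficiency would leave the study short about half the time, so e should come from the low end of the four estradiol values.

The study is likely to yield calli at about the pilot's efficiency, within ordinary variation between isolations, and the plan should go ahead as designed.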